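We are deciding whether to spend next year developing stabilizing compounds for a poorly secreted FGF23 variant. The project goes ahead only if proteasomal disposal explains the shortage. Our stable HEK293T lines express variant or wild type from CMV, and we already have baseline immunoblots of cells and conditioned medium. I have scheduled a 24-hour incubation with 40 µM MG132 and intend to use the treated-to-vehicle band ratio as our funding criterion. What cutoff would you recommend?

Pair every band ratio with a transgene mRNA ratio before setting any cutoff. Your schedule could lower the transcript despite its constitutive promoter, and the lost synthesis can outweigh any protein saved. Bands in cells and medium could fall severalfold, leading you to cancel a sound project.

1. Run RT-qPCR on both lines with and without drug. Include DNase treatment and controls lacking reverse transcriptase, verify reference stability, and calculate 2^(−ΔΔCt).
2. Explore 1–10 µM over 2–8 hours. Adopt the least severe condition that gives polyubiquitin accumulation with intact viability and mRNA. Concentrate the medium if detection is difficult.
3. Measure soluble, secreted and insoluble protein. If protein falls along with mRNA, make no funding decision from that blot.
4. Base the decision on a short chase, looking for slower loss of the variant with both MG132 and epoxomicin in viable cells. Check whether secretion also improves.

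The reversal has been documented only narrowly, and MG132 sometimes boosts CMV expression. Your RNA measurements will show which way your lines respond.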